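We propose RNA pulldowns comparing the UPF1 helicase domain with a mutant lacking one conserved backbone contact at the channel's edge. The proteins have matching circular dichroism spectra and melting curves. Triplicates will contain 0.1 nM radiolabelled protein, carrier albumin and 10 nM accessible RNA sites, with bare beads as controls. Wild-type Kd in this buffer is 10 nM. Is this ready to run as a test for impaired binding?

Misfolding is the obvious concern, but the spectra and melting curves answer it.

A single binding condition could also conceal partial damage, much as a nerve tract still reaches its target when many axons stall. That requires a signal with slack in it. In micromolar pulldowns, a mutant missing one contact can look almost wild type, probably through saturation and its remaining contacts, though results are mixed and such assays need checking.

Here, however, protein is at trace level and RNA sits at Kd, so there is no ceiling to hide under. Wild type will be half bound before washing, a twofold weaker mutant one-third bound, and a tenfold weaker one 9% bound. Run it as written and compare recovery relative to input.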